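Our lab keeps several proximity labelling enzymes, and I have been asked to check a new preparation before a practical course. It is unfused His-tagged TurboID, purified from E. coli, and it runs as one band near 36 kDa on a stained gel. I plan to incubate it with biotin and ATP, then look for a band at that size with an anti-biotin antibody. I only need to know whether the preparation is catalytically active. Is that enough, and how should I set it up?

Yes, that is enough. An enzyme-only blot misleads with unfused AirID, which can be active without detectably biotinylating itself. Your enzyme is TurboID, which was evolved by selection for self-labelling, so its own band is an appropriate readout.

1. Set aside some untreated enzyme in SDS sample buffer. TurboID can label itself while it is being expressed, and this sample shows how much biotin it already carries.
2. Put equal amounts of enzyme into two tubes of reaction buffer containing magnesium. Add ATP and biotin to one, and leave them out of the other. A reasonable starting concentration of biotin is 500 nM.
3. Incubate both for one hour at 26 °C, then stop the reactions by heating in sample buffer.
4. Run equal amounts of all three samples, together with a known biotinylated protein to check detection. Transfer them and block with BSA, since milk contains biotin.
5. Probe with anti-biotin, and probe a duplicate blot with anti-His to confirm the enzyme's position and even loading.
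6. Compare the signals near 36 kDa at an exposure that does not saturate them.

A band that strengthens with biotin and ATP shows that the preparation is active, and you can use it for the course. If all three samples are equally dark, labelling acquired in the bacteria may be hiding the increase. Load less, and repeat with more biotin or a longer incubation.

If the His band is present and the biotinylated control is detected, but TurboID has no biotin signal, take that result seriously. Repeat with fresh ATP and biotin, and suspect the preparation if it remains blank. If the biotinylated control is also missing, fix the transfer or detection first.

You do not need a separate substrate or a bait fusion to answer this question, so go ahead with the blot you proposed.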